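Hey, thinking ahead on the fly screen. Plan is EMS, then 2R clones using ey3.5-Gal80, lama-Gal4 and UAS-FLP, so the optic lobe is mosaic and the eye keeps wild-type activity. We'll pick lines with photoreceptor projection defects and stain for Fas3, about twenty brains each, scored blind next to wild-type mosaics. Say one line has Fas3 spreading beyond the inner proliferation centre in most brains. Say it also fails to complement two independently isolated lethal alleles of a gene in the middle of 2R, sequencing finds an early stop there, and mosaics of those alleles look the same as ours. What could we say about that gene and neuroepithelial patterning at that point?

With the EMS line alone, I'd wonder about a second hit, since the clones become homozygous for everything distal to the FRT on 2R. Failure to complement wouldn't fully settle that, because it maps the lethality, and the Fas3 phenotype could come from something else on the arm.

But your mosaics of the other two alleles do settle it. Those chromosomes were isolated independently, so for a passenger to be responsible, all three would need to carry additional lesions giving the same distinctive phenotype, as well as mutations in this gene. That's very unlikely. The early stop supplies a credible loss-of-function lesion, and seeing the defect in most of about twenty brains, scored blind against wild-type mosaics, makes staining variation or the clone system itself a poor explanation. I wouldn't hold up the gene assignment for a rescue.

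Because the eye keeps wild-type activity, the requirement lies on the brain side. Fas3 normally marks the inner proliferation centre, so its spread indicates that the distinction between that domain and its neighbours has broken down. Whether cells switch identity or inner cells move out of place would be the next question.

So we could say that loss of this gene causes the phenotype, and that the gene is required in the developing optic lobe for normal neuroepithelial patterning, specifically for keeping Fas3 expression confined to the inner proliferation centre.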